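Reading quickly, I'd have taken tight whole-number results in a PCR assay of gene copies as proof of accuracy. But a single altered primer site can silence one copy, moving the sample neatly to the next integer down. Repeating the assay just repeats the mistake.

My other reading concerned very strong promoters. Most variants can be lost during cloning, possibly because their activity disrupts plasmid maintenance, so the survivors understate the maximum strength. Both methods return believable answers after treating sequences unequally.

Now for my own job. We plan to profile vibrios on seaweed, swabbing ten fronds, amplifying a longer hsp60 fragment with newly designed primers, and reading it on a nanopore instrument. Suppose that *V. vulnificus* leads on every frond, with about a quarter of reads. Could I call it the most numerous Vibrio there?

I'd again be trusting a consistent answer from a step that may have favourites. A poorly primed species would resemble the silent gene copy, and my reads, like the surviving promoters, would describe whatever got through. Every such loss would raise the leader's share.

With the established Vibrio-targeted hsp60 assay, *V. vulnificus* and *V. cholerae* tend to read roughly twofold high at this level. Both have a copy on each chromosome, which may contribute along with primer affinity. I therefore suspect a false first place, but new primers could change or reverse the bias.

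To settle it, I'll run even and uneven mixtures of counted cells through our extraction, primers and instrument. Read share over cell share in the even mixture will give each species' efficiency. Dividing by those values and rescaling should recover the uneven mixtures. I'll claim first place only if the corrected lead on the fronds exceeds the error left in that test.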